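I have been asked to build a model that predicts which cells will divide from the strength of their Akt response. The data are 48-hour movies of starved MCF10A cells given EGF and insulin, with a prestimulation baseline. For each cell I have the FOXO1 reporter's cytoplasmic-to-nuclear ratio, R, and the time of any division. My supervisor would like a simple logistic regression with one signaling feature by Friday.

The choice of feature matters most. Initial peak height is tempting, but this reporter only becomes Akt-specific about an hour after stimulation. Other kinases probably contribute earlier, so even a predictive, baseline-corrected peak wouldn't establish a link to Akt.

I'll exclude the first 90 minutes and request controls with vehicle and, separately, MK2206 and ipatasertib. Inhibited cells should rise transiently, then sit near or below unstimulated cells. Using population median changes from baseline, I want ΔR_inhibitor(t) / ΔR_vehicle(t) near zero for both drugs throughout my window.

Strong stimulation can also flatten differences between cells for 4-8 hours. These movies are long enough to use median R over 8.5-40 hours as my feature. I'll cut dividing cells' traces about 75 minutes before the mitotic drop, or the model could learn from the shape change of division itself.

Then I'll fit the regression and test it on held-out movies. I expect substantial overlap between dividers and non-dividers, so I won't promise reliable predictions for individual cells.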